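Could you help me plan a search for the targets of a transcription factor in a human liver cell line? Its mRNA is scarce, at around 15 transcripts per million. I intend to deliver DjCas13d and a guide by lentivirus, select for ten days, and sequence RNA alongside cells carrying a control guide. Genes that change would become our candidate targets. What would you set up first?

Start with hfCas13d. Against abundant transcripts in transfected 293FT and neuro-2A cells, DjCas13d typically shifts hundreds of other genes, even with intact rRNA, while hfCas13d shifts far fewer at comparable knockdown. Scarce targets reportedly cause little trouble, but nobody has established a safe threshold, and labs disagree on the ranking. Test both enzymes in your ten-day lentiviral setup, with the same spacer and untargeted mCherry, comparing each with its own non-targeting control. Keep hfCas13d if knockdown suffices and mCherry falls no further than with DjCas13d. Otherwise, let RNA-seq of both decide.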